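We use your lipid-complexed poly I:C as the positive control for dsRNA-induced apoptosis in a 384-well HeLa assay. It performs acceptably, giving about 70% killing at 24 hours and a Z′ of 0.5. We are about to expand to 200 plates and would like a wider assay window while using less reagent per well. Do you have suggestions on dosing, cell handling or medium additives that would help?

I would first try priming the cells overnight with interferon beta at 100 to 1,000 U/ml. It raises levels of the dsRNA sensors, including TLR3, MDA5 and PKR, and often gives more killing with less poly I:C. On one plate, cross 0, 100, 300 and 1,000 U/ml with twofold dilutions from your current dose, including interferon-only wells.

If that falls short, add a Smac mimetic such as birinapant at 0.1 to 1 µM, or cycloheximide at 1 to 2.5 µg/ml, when dosing. Both favour caspase-8 activation but can raise background death. In HeLa, TLR3 signalling barely kills until translational arrest depletes the caspase-8 inhibitor cFLIP, so cycloheximide may help most at poly I:C doses too low to cause that arrest through PKR. Any sensitiser can shift the pathways involved, so if you are screening for modifiers of dsRNA-induced death, confirm hits without it.

Seed around 1,000 to 2,000 cells per well, aiming for 50 to 60% confluence at dosing, since crowding reduces delivery per cell. Rest plates for 30 minutes at room temperature after seeding to limit edge effects, and keep the time between preparing and dispensing complexes constant. For a caspase readout, also test 6 to 12 hours, as sensitised cells may peak earlier.

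Choose the lowest dose on the killing plateau and confirm Z′ on three separate days. For all 200 plates, use one frozen cell bank and single lots of serum and reagent.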